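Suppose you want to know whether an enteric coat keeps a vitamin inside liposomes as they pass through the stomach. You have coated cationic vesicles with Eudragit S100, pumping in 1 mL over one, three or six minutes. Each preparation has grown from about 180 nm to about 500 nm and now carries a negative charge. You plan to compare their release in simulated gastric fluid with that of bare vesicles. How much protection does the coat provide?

Before you can answer, you need to know what is going into that release assay. If those particles are clusters, your curve will mix the effect of coating with the effect of clumping.

You may object that three addition times gave the same size. But all three were slow. Picture the beaker. The earliest vesicles collect polymer and become negative, and then you send in positive ones. We think they stick, even with plenty of polymer around, and this can happen about equally at every slow rate. Get them all in within seconds, and they can reverse charge together.

So begin by measuring size, polydispersity and zeta potential on the bare liposomes. Take 5 mM lipid and add it to an equal volume of S100 at 2.5 mg/mL in 100 mM phosphate, pH 8. Stir at 1000 rpm, on ice, for 30 minutes.

Now for the part that counts. Make replicates with a slow feed, with 250 µL/s, and with one swift injection. Divide volume by rate and you will see that 250 µL/s empties your milliliter in four seconds. Take the condition that reliably stays nearest the starting size and polydispersity. You may call rate irrelevant only when the swiftest addition offers nothing either. Our knowledge here rests on one formulation, and the optimum is unknown, which is why you run the comparison.

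If you still have aggregates, stir harder, dilute the vesicles or give them more charge. Separately, try a lower and a higher polymer concentration. Starving the surface causes clumping, yet with some polymers a generous dose also makes things worse.

Finally, confirm adsorption by zeta potential, remembering that it says little about clustering, and look under the electron microscope even if polydispersity is low. Once you have mostly separate, coated vesicles, run your release comparison on those.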